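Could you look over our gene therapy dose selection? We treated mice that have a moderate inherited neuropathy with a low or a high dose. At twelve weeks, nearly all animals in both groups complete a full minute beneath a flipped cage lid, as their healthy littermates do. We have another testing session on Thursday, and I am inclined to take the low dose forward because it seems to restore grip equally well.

Hold the decision until Thursday. Partly rescued mice can finish that minute by resting on hooked hind paws with their tails wound around the bars, so the doses could differ greatly.

Video the lid test, scoring those holds and time in motion. Next, give three 60-second trials on a 3 mm metal rod between posts above padding. Compare doses on falls, raising the hind paws and moving along, with reaching a post scored as success. Dangling suggests remaining weakness or incoordination. Experience is limited to one line, so make sure the healthy littermates learn the task.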